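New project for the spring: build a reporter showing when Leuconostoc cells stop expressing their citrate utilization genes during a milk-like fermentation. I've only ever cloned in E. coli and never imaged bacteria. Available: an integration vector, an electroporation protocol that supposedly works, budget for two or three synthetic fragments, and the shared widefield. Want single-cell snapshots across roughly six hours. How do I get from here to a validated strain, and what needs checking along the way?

I'd integrate a citrate promoter fusion to destabilized superfolder GFP, leaving the native genes intact. First confirm that your strain consumes citrate, since the genes are often on a losable plasmid, and test electroporation with a replicating vector. If integration proves too inefficient, that vector is your fallback.

Order codon-adapted GFP and the whole intergenic region upstream of the cit operon, preserving its regulator sites. Add tags by PCR to make untagged, ssrA-ASV and ssrA-LDD versions, using your species' own ssrA sequence. In S. pyogenes, ASV can leave a single-copy reporter too dim to image, while the supposedly stable LDD stays visible and fades over hours. Degradation rates transfer poorly between species, so test both as candidates. Spend the third fragment on a constitutive control promoter. Assemble in E. coli, integrate, sequence the insert and junctions, and check growth and citrate consumption in three clones.

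Learn imaging with the untagged strain and wild type, using 1.5% agarose pads, 100× phase contrast and initially 200 to 500 ms fluorescence exposures. Compare cultures with and without citrate, and keep the variants you can clearly see. Then block translation and choose the mildest tag that fades enough within your six hours, checking again late in fermentation. A half-life of two to three hours can do, though it blurs fine timing.

Sample every 30 minutes, ideally from clear whey-based medium because casein scatters light. Acid dims GFP and maturation needs oxygen, so wash into neutral buffer with chloramphenicol and aerate for a fixed 20 to 30 minutes.

The strain is validated when fluorescence follows cit mRNA by RT-qPCR with a consistent lag, while the identically tagged constitutive control stays bright.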